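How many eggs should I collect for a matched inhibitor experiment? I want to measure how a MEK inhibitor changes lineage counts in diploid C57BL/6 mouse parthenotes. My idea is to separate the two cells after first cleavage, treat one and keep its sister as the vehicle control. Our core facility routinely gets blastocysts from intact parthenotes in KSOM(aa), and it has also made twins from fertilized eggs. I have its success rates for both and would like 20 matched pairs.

A medium that supports parthenotes, and also supports split embryos, does not necessarily support split parthenotes. In KSOM(aa) they can largely fail while both of your facility's groups do well, even though nearly all cells survive separation. Either rate could therefore leave you far short, and you could mistake culture failure for drug toxicity.

Settle the medium before adding any inhibitor:

1. Buy a single-step human IVF medium, starting with SAGE 1-Step, and at least one alternative. G-TL, Global, CSC and GM501 are all reasonable, with no established winner.
2. Assign roughly 25 split parthenotes to each medium from the same activation batches. Include intact parthenotes and, ideally, split fertilized embryos.
3. Split no later than five hours after first cleavage. Grow the cells singly in 75 µL in round-bottomed 96-well plates, at 37°C in 6% CO₂ in air. Leave them for 72 hours without oil or medium changes.
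4. Record how many pairs make two blastocysts, one or none. If the split parthenotes alone do badly, switch medium before questioning your technique. Healthy controls do not clear the medium.
5. Collect 20/(a × s × q × r) eggs, where a is the diploid 2-cell fraction, s is pair survival after splitting, q is the two-blastocyst fraction and r is pair recovery through imaging. Use a lower confidence limit for q, and allow extra for any losses from the drug.
6. Stain untreated pairs for NANOG (epiblast), SOX17 (primitive endoderm) and CDX2 (trophectoderm), and calculate higher-to-lower sister ratios. Compare these with random binomial partitioning, since low counts exaggerate ratios, and report zeros separately. Expect about twofold in epiblast and near equality in trophectoderm even in good culture, so randomize which sister gets the drug.

The warning rests on one laboratory's homemade KSOM(aa), with B6C3F1 eggs in atmospheric oxygen. Your strain and commercial KSOM(aa) are untested, so add your facility's medium to the pilot if you hope to keep it.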